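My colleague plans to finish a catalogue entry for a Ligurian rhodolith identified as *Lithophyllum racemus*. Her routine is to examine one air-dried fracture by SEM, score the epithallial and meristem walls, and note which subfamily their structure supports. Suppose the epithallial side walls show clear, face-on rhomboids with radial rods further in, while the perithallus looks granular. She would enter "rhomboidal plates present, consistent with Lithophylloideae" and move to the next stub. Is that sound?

Yes, her entry would stand as written.

The routine can mislead when the standard walls offer only indistinct shapes. In air-dried fractures of Mediterranean *L. racemus* and *L. pseudoracemus*, primary crystallites are regular rhomboids in the hypothallus, yet look irregular in the perithallus and frequently in the epithallus of the same plant. Someone who sees only grains could thus deny the plant a trait it has. Laboratories report mixed results on that pattern, so a person in that position should compare the tissues in their own specimens and try the hypothallus before recording an absence.

Here, however, the epithallial side walls already show clear rhomboids. The trait has been seen in the very tissue that the classification uses, and granules elsewhere cannot make it absent. Hunting for hypothallus would not change her score.

She can complete the job in the ordinary way.

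1. Keep an overview image that locates the scored side walls in the epithallus, just above the meristem.
2. Save a close view of the outer crystallites, which lie parallel to the cell membrane. Use the face-on area, since it displays the outline of the plates.
3. Document the radial rods further in as a separate layer. The combination of plates and rods is what supports the subfamily.
4. Record the tissue, preparation and magnification, so that later comparisons use the epithallus of other specimens too. The granular perithallus can go in the description without a cause being assigned.
5. Keep the conclusion at subfamily level. *L. racemus* and *L. pseudoracemus* share these shapes, so the species name rests on her other evidence.

She should mark the plates as present, note the support for Lithophylloideae, and load the next stub.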